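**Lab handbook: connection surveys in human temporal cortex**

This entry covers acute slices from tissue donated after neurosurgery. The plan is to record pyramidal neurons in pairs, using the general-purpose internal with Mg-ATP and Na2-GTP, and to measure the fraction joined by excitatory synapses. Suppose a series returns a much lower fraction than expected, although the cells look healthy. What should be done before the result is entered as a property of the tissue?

The ATP and GTP in the internal need checking. In rat CA3 slices they conceal most pyramidal-to-pyramidal connections, cutting paired-recording detection from about 4% to under 1%. This is not established for human cortex.

1. Alternate standard internal and internal lacking both nucleotides between slices from each donor, so that donor differences are balanced.
2. Test hundreds of pairs per solution, because rare connections give noisy rates.
3. Score blind to avoid bias. Clearly higher detection without nucleotides indicates masking.
4. Log each detection rate with its solution, since low detection alone proves neither sparse wiring nor cut axons.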